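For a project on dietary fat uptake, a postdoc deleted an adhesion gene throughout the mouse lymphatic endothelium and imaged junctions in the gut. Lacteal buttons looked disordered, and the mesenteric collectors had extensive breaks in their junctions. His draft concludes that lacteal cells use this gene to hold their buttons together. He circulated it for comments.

The damaged mesenteric collectors are the vessels that these lacteals drain into. Collector failure by itself can disturb buttons in capillaries that still carry the gene, so deletion everywhere cannot establish a requirement within lacteals. The evidence comes mainly from juvenile ear images, making a direct gut test worthwhile. He should delete sparsely or only in capillaries, verify that collectors stay healthy, and compare recombined lacteal cells with those of tamoxifen-treated control littermates. Persistent defects would support his conclusion. Meanwhile, the draft should leave both explanations open.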